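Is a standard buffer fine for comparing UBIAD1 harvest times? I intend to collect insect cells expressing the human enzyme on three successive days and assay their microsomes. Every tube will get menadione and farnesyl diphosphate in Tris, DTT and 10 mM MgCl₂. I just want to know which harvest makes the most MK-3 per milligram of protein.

Yes. Added magnesium causes trouble in these microsomes when the donor is geranylgeranyl diphosphate at around 100 nM, where it suppresses MK-4 formation and can distort comparisons between donors. Your only donor is farnesyl diphosphate, whose reaction is stimulated by MgCl₂ up to 30 mM, so the customary supplement works in your favour. Labs differ in their UBIAD1 results, so confirm a clear signal in your normal positive control. Keep the 10 mM MgCl₂, match protein and incubation time across the harvests, and choose the one that gives the most MK-3.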